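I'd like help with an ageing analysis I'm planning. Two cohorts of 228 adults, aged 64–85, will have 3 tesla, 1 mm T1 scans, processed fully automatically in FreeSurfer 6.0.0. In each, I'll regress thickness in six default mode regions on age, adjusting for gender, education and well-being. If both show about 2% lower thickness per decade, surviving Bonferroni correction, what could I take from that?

A 2% difference is roughly 0.05 mm per decade, a plausible size for cortical ageing. It is much smaller than your voxels, but FreeSurfer places surfaces with subvoxel precision and averages over thousands of vertices per region, so it is measurable in cohorts of this size.

With fully automatic processing, I would consider whether segmentation errors could create the slope. Occasional errors mostly add scatter. Those linked to age, such as from head movement, could steepen it somewhat, but to explain it entirely they would need to produce about 0.1 mm of false thinning across your age range, throughout these regions and in both samples. That is unlikely with reasonable 3 tesla scans, and real thinning is expected at these ages.

You could take it as a replicated finding that these default mode regions are thinner at older ages, by about 2% per decade between 64 and 85, after accounting for gender, education and well-being. Report it as a cross-sectional age difference, consistent with age-related cortical thinning.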